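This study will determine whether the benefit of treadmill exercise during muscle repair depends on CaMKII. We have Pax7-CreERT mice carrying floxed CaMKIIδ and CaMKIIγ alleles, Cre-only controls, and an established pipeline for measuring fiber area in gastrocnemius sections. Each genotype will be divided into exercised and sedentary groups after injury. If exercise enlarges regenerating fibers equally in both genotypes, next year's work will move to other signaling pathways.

That decision is sound only if the mutants lack the protein while exercising. Quiescent satellite cells can retain CaMKII three months after tamoxifen, and existing fibers keep intact genes. After a single injury, mutants might respond using residual kinase, leading us to abandon the right pathway. All groups will therefore undergo a preparatory round of repair.

1. Starting at four weeks of age, mice will receive tamoxifen on six consecutive days and then weekly until week 8. Older animals would require a pilot.
2. At week 8, we will inject cardiotoxin into the gastrocnemius and allow eight weeks of regeneration. This should dilute the protein through division and rebuild fibers with knockout nuclei.
3. At week 16, we will isolate myoblasts from the injured muscles of a separate cohort and blot for CaMKII against controls. Recombined DNA will not count as proof. If protein remains, we will pause and look for unrecombined cells and contaminating fibroblasts.
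4. We will differentiate some myoblasts and count nuclei per myotube, because a fusion index can hide a shortage of large myotubes. Sections taken at week 16 will provide baseline fiber sizes and Pax7-positive cell counts.
5. With depletion confirmed, we will reinjure the same muscle in the remaining mice, randomize them to exercise or rest, and harvest 14 days later.

Whole sections will yield one mean area per mouse. We will estimate the interaction, with its confidence interval, as (exercised − sedentary controls) − (exercised − sedentary mutants). Six to eight mice per group is a starting point for a genotype difference of roughly 10 to 15%, but the interaction will need more animals and its own power calculation.

Any dependence could reside in fibers or stem cells, since both will carry the deletion. Evidence for persistence is preliminary, and this schedule has not been tested against shorter ones, so we will also blot freshly isolated satellite cells before the first injury.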